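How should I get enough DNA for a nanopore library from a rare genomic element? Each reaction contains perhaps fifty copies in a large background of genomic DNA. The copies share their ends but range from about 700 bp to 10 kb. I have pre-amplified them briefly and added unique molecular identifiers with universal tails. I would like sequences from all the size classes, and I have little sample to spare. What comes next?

Amplify everything together in four rounds of ten cycles, with a bead cleanup after each. Put all the tagged product into LongAmp Taq mix with universal primers, and extend for ten minutes at 65°C. After ten cycles, purify with 1.0× beads, elute in 30 µl, and seed fresh mix with 10 µl. Expect multiple bands reaching full length after round four.

One uninterrupted PCR may leave you without enough for a library. You may also be told to separate sizes first, because (1.9/1.5)^40 implies about a 10,000-fold advantage for short molecules. Those gains are guesses, and the calculation ignores what happens when you restart the reaction. Replacing reagents and removing primer artifacts probably helps long templates keep going, although the mechanism is unproven.

The evidence is limited and comes from proviruses in human DNA, so check your own material. Run each reaction on a gel, remembering that brightness reflects mass, and compare deduplicated lengths with a few limiting-dilution products. Fractionate only if the long ones are absent. Even a complete size range does not establish unbiased abundance.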